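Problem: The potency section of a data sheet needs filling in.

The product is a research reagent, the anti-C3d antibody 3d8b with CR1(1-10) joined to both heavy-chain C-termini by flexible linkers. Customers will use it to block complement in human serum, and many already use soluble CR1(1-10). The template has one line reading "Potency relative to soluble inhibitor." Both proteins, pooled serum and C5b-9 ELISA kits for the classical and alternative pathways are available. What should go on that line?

The advantage of these fusions over the monomer depends on the pathway. In human serum, they are roughly 6 to 12 times as potent per mole in alternative-pathway assays. Classical-pathway inhibition is potent but lacks that large gain. Printing "twofold" from the domain count would understate alternative-pathway potency about three- to sixfold, while printing the alternative-pathway figure alone would overpromise to customers studying the classical pathway.

1. Titrate fusion and monomer together in each ELISA, with identical serum conditions for both proteins within an assay.
2. Express each IC50 in moles of intact protein per liter.
3. Calculate monomer IC50 divided by fusion IC50 for each pathway, and compare the results.
4. If they differ, first try giving each pathway its own expected potency from its own ratio. Measure the classical value instead of entering two.

The 6- to 12-fold range is a rough in vitro guide, so keep it out of the lot acceptance criteria. Split the template line in two, and print each pathway's measured ratio with its IC50 values and serum conditions.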